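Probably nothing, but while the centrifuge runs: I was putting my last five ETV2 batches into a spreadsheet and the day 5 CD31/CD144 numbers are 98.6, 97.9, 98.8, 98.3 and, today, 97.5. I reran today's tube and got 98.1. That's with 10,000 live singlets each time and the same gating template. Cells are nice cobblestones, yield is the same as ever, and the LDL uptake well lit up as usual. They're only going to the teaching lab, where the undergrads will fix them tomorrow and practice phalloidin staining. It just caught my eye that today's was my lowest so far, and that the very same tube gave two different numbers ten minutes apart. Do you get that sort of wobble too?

That wobble is completely normal, and your cells are fine. With 10,000 events at about 98% positive, counting alone gives you roughly 0.3 percentage points either way on a reading, or 0.4 on the difference between two. Small changes in mixing, flow rate or cells sitting near the gate easily supply the rest.

Your rerun shows it nicely: one tube moved 0.6 points, while all five batches span only 1.3. One of them had to be the lowest.

Write down both readings and send the cells to the teaching lab as planned.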